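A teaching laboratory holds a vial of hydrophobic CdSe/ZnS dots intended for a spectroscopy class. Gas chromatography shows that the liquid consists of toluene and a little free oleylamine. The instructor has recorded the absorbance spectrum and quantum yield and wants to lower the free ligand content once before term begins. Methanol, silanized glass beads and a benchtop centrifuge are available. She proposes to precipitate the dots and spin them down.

Her proposal is sound. Precipitation becomes a poor choice when dots in an oily octadecene crude are to be caught on a bead column. There, agglomerates fail to stick by themselves, so methanol is used to keep a separate oil film on the beads before any ethanol is applied. This sample is in toluene, which mixes completely with methanol. No oil film would form, and a centrifuge collects agglomerates without needing adhesion.

Transfer the dispersion to a solvent-compatible tube in a fume hood. Add methanol gradually until cloudiness persists, then centrifuge against a balanced tube. Inspect the supernatant under ultraviolet light. If it still glows strongly, add a little more methanol and spin again. Decant the liquid and promptly redisperse the pellet in fresh toluene.

To find the fraction recovered, multiply the dilution-corrected first-exciton absorbance by sample volume, and divide the final value by the starting one. Confirm the drop in oleylamine by gas chromatography. Remeasure quantum yield before considering another round, since repeated washing can strip bound ligands and dim the dots.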